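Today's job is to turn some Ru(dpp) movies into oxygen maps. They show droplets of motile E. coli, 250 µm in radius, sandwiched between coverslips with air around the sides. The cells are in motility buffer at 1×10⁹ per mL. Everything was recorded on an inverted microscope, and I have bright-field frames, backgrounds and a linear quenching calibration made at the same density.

The density is low for droplets this small. Oxygen penetrates about 300 µm at 8×10¹⁰ cells/mL in buffer, and that distance scales inversely with the square root of density, so here it is roughly ten times the radius. Settled cells mimic oxygen when a centre turns anoxic and swimming stops, but these droplets should stay aerated throughout. I have nothing to mask. I will subtract background and convert whole droplets using c/c_sat = (F₀/F − 1)/(F₀ − 1), where F and F₀ are the sample and anoxic signals divided by the air-saturated signal.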